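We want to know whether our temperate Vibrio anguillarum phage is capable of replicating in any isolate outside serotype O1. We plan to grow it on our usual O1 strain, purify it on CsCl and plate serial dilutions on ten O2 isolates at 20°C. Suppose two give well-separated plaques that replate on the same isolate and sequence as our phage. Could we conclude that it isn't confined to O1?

People will warn you that concentrated phage can clear a lawn without multiplying, but isolated plaques that replate answer that.

A subtler issue is that you're describing an organism from a batch raised in just one way, and prior conditions can shape later performance. In these phages, the propagation host can change spot-test range severalfold, even when genomes match, stocks are purified and the hosts list the same restriction-modification genes. That may well affect your stock, and another might inhibit more of the ten, or fewer.

It misleads, however, only when you treat one stock's tally or its negatives as fixed properties of the phage. You are asking whether replication outside O1 is possible at all. One verified positive settles that, and nothing a differently grown stock did could undo it.

So yes. Go ahead with the single stock, and if those plaques appear, report that the phage can replicate in O2 isolates.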